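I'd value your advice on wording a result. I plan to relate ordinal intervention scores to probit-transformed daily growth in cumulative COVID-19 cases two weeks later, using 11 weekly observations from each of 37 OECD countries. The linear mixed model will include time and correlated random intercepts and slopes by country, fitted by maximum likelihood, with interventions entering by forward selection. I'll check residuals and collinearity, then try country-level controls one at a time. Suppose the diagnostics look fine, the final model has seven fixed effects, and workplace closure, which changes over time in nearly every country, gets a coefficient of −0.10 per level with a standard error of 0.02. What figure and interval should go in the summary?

Maximum likelihood estimates the variance components without allowing for the degrees of freedom spent on fixed effects, so they come out slightly small, and the standard errors tend to follow. Would restricted maximum likelihood give you a different summary, then? You have 407 observations and only seven fixed effects, which puts the residual variance bias at roughly 2%. The country-level variances rest on 37 countries and might rise by several percent to a tenth or so, but workplace closure changes within nearly every country, so much of its information comes from those changes. Even a 5% larger standard error would be just 0.021, and the coefficient should barely move. I'd keep your fit.

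The interval is −0.10 ± 1.96 × 0.02, so I would write: “In the model chosen by forward selection, each one-level increase in workplace closure was associated with a 0.10-unit decrease in probit-transformed daily growth of cumulative cases two weeks later (coefficient −0.10, 95% confidence interval −0.14 to −0.06), adjusting for time and the other retained variables.”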